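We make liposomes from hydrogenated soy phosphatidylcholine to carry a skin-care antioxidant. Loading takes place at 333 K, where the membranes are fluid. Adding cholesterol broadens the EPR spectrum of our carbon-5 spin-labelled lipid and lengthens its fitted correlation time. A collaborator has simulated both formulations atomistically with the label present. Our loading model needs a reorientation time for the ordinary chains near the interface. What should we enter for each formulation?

Enter times calculated for the unlabelled chains themselves. Scaling by the EPR change could exaggerate cholesterol's effect: in fluid DPPC simulations, an upper-chain label takes roughly twice as long to relax, whereas the host becomes much more aligned on an almost unchanged timescale. Wobbling-in-a-cone estimates at constant diffusion miss the other way, making the host too fast.

1. Build comparable unit axes u by crossing the label's two N–C bond vectors and, for the host, the two C–H vectors at sn-2 carbon 5.
2. Average [3(u(0)·u(t))² − 1]/2 over molecules and starting frames to obtain C(t).
3. Once the curve levels off, fit (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S², letting order and times vary independently.
4. Use each formulation's host value of wτ1 + (1 − w)τ2, and record its order parameter S alongside.

Evidence for the DPPC pattern is mixed, and your longer chains may behave differently. Test the host times with NMR relaxation on your liposomes, since reproducing the EPR spectra validates only the label.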